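Read a catalogue quickly and you would pick defatted albumin for growing fluorescent gold nanoclusters, since it sounds cleaner. Yet it gives slightly dimmer clusters than equally pure ordinary albumin. The fatty acids that were removed help the emission, probably by making the clusters' surroundings stiffer or less polar.

A protein, then, arrives carrying the history of its purification, and equal masses from different processes needn't behave alike. Let's take that into immunology.

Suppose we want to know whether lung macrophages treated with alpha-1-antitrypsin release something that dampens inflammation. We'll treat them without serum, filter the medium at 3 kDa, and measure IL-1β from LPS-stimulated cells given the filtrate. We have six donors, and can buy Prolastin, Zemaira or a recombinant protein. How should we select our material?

Again we have one protein made by several routes. Antitrypsin corresponds to albumin, and suppression to brightness. Choose badly, and we might declare macrophages unresponsive when another bottle would have worked.

Albumin can't tell us which property matters, or how much. For that we need a fact about blood mononuclear cells: their filtrates suppress IL-1β when the protein's single cysteine, Cys232, has a free thiol, though causation is unproven. Zemaira, purified with a reducing step, is thiol-rich. Thiol-poor preparations such as Prolastin give essentially nothing. With ATP as the trigger the ranking reverses, so we can only suspect which will win in macrophages.

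We should therefore exchange each candidate into the same buffer and measure its thiols per molecule. Pilot the richest and poorest at 4 mg/ml within donors, including cell-free filtrates to detect carryover, and take our effect size from the lot we will actually use.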